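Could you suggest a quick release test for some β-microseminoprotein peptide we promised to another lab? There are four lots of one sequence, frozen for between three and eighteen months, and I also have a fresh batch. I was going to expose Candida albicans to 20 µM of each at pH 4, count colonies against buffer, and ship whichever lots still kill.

Add two conditions: each lot premixed with 20 µM EDTA, and 20 µM EDTA by itself. Your current design could reject usable lots, because storage can mask their activity, probably through bound trace calcium, even in buffer made without calcium.

After four hours at 37°C, plate replicates and divide premix colonies by EDTA-only colonies. One minus that ratio is the fraction killed. The extent of recovery is uncertain, so let the identically treated fresh batch set the standard. Ship lots that pass either way, and tell the recipients which require EDTA.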